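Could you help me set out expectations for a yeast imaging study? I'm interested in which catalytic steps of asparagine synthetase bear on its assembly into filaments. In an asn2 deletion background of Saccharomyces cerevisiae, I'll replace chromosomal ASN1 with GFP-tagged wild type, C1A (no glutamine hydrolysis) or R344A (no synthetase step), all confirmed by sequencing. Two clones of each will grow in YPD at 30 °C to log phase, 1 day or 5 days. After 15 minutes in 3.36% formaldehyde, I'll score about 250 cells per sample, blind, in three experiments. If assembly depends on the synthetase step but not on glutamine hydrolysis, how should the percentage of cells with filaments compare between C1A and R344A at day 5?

I start from what each mutation leaves intact. Asparagine synthetase releases ammonia from glutamine at one site and activates aspartate with ATP at another. C1A removes the glutaminase nucleophile but should leave the synthetase site able to activate aspartate and use free ammonia. R344A disables the synthetase step. With ASN2 deleted, no paralogue can carry a mutant protein into mixed filaments, so the comparison should reflect each variant's own behaviour.

I do wonder whether a mutation could lower the amount of protein, since filament formation depends on concentration. To produce a large difference on its own, R344A would have to push Asn1 below its assembly threshold. These are single active-site substitutions, expressed from the native locus with the same tag, and such changes usually leave a protein folded. Any asparagine shortage would also tend to raise ASN1 expression through Gcn4. I therefore think a large loss is unlikely, and the images will help, because a cell that makes the protein but cannot assemble it should show clear diffuse fluorescence. If R344A looked dim, I would check it by anti-GFP blot.

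I also consider whether asparagine auxotrophy could separate the strains through their growth. YPD supplies asparagine, and both mutants lack the normal glutamine-dependent route, so I expect them to grow and reach stationary phase broadly alike. That seems unlikely to create a large gap between them.

Under your hypothesis, then, I expect C1A to have a much higher percentage of cells with filaments than R344A at day 5. C1A should be near the tagged wild type, while R344A should be mostly diffuse, with few or no filaments if the dependence is strict. The contrast should be clearest in the aged cultures, since nutrient depletion promotes assembly and log-phase cells should show little in any strain.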